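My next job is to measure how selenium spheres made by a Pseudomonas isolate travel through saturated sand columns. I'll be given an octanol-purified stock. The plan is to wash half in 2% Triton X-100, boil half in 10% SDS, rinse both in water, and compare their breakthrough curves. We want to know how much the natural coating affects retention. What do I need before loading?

I need sizes, because sand can trap clumps and I might blame the coating. Triton leaves more coating than boiling SDS, yet can clump particles more. Nor can I borrow an SDS result: labs report anything from steady diameters to growth tracking coating loss, even for one strain, without a known explanation.

I'll add untreated and identically spun water-only portions. For all four, I'll measure diameter, polydispersity and zeta potential, look for clusters by electron microscopy, and separately assay protein, carbohydrate and lipid. I'll attribute retention differences to coating only between comparably dispersed samples.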